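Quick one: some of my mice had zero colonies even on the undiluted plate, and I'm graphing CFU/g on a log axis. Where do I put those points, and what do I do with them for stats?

Plot them at the limit of detection (LOD) as open symbols, with a dotted line at that value, and explain this in the legend. Don't drop them, since they are your lowest counts.

The LOD is what one colony would have represented: homogenate volume divided by volume plated, divided by sample weight in grams. For 50 mg in 1 mL with 100 µL plated, that is 200 CFU/g. If weights vary, plot each blank at its own limit, or use the highest limit as a common cutoff.

For stats, use a rank test (Mann-Whitney for two groups, or Kruskal-Wallis with Dunn's for more), with everything below the common cutoff tied for lowest. Report medians and how many mice were below detection in each group. If more than half a group is blank, give its median as "below LOD".

Substituting LOD/2 and running a t-test on log values is tolerable for an occasional blank, but distorts the variance when there are more. If many mice are blank, compare the proportion positive with Fisher's exact test. If you need a fold change or adjustment for cage or experiment, use censored (Tobit) regression on the log counts.

Call these mice "below detection" rather than "cleared", and next time plate more of the homogenate to lower the limit.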